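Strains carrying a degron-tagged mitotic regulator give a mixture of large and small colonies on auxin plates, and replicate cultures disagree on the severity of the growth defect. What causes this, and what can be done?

The large colonies are most likely suppressors that have lost degradation, usually through mutation or loss of TIR1, or sometimes the degron. They arise at different times in each culture, so replicates disagree, and leaky degradation favours them even without auxin.

1. Restreak both colony sizes on fresh auxin. Inherited resistance indicates suppressors or a mixed stock, so check TIR1 and the tag by PCR and blot for depletion.
2. Refreeze a verified sensitive clone, and start each replicate from a separate fresh colony with minimal passaging.
3. If both sizes give mixtures again, suspect marginal depletion. Use fresh, light-protected plates with 0.5 to 1 mM IAA or the more stable NAA, added to cooled agar.

If escape persists, add a second TIR1 copy elsewhere, or make TIR1 inducible.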